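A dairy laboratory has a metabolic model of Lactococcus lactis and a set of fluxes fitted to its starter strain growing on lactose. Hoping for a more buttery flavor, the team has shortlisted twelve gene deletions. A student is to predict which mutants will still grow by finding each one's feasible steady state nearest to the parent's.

**1. What should "nearest" mean?**
It should mean the smallest change in metabolite turnover. With reversible reactions split into nonnegative directions, turnover is tₘ = Σᵢ max(Sₘᵢ, 0)vᵢ, for coefficients S and fluxes v.

**2. Why not sum flux differences?**
Doubling a reaction's coefficients halves its flux without altering its chemistry. Absolute and squared differences therefore let notation decide lethality. In turnover, the factor cancels.

**3. How is growth predicted?**
Block the deleted reactions, impose Sv = 0 and flux bounds, minimize Σₘ|tₘ − tₘ(parent)| over intracellular metabolites, and read the biomass flux.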